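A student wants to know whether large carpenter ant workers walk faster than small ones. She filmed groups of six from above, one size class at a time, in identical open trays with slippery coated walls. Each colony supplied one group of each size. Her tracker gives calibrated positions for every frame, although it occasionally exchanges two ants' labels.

Recorded speed reflects an animal's own tendency plus the enclosure's effect. Subtracting group means cancels that effect only if both groups experience it equally. A close lid can break this equality by hindering bigger animals more, even while they still walk, which is why fruit fly sexes should get 3 mm of height.

These trays are open, so there is no ceiling effect to cancel. Average speed within each video, which largely tolerates exchanged labels. Calculate large minus small for each colony, and report the mean difference with its paired confidence interval.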